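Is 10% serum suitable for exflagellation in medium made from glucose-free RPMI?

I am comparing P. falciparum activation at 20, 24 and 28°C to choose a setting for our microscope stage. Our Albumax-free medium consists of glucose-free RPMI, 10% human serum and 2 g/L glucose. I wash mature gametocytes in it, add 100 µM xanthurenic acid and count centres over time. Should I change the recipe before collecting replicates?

Your recipe is fine, so keep the 10% serum.

The amount becomes a problem when you are trying to withhold glucose. Ordinary serum at 10% brings in around 500 µM, which supports full exflagellation in a supposedly sugar-free sample. People asking that question need to drop to about 0.1%, retaining a trace because activation becomes unpredictable with none.

You add 2 g/L glucose to every sample, however. That is 11.1 mM, more than thirty times the concentration at which the response levels off. Whatever the label on the base medium says, all your cells have plenty, and the little extra from serum cannot conceal a temperature effect. Cutting the serum would only give you another condition to validate.

Make one batch of medium with one serum pool. Hold the cells at 37°C during washing, split each culture across the three temperatures, and count at the same intervals and cell density. Repeat with independent cultures, then choose the setting that gives consistently strong exflagellation at a convenient time.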